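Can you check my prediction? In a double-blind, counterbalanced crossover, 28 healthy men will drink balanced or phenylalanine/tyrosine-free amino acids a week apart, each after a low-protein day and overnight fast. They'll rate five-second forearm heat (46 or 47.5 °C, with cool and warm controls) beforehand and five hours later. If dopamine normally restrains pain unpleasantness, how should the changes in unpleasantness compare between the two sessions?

The prediction depends on one drink lowering precursor supply by testing time, and it should. The amino acid load stimulates protein synthesis, drawing down circulating tyrosine and phenylalanine, while the other large neutral amino acids compete with them for brain entry. Five hours falls near the trough, with plasma levels down by roughly half or more, and the diet and fast limit replenishment. The balanced drink supplies both precursors, so the sessions should differ as intended.

If dopamine restrains unpleasantness, the change from baseline should therefore be more positive after depletion: a larger rise, or a smaller fall if the men habituate. Expect this at the painful temperatures, with little difference for cool and warm controls.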